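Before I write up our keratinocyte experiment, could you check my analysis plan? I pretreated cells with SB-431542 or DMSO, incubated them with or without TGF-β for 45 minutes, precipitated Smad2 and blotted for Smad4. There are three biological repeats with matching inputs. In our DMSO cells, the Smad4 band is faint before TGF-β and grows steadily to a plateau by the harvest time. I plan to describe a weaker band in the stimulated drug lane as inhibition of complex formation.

That interpretation fits your system. Extra care is needed when a stimulus breaks up an existing complex, because an inhibitor may then preserve binding that the control loses. Calmodulin on overexpressed KSR1 is an example, since EGF releases it and CGS9343B prevents the release. Your Smad4 band starts faint and grows with TGF-β, so the stimulus is driving assembly and you can proceed as planned.

Using unsaturated exposures, divide the Smad4 signal by precipitated Smad2 in each lane. Set stimulated DMSO to 1 within each repeat, since the faint resting band would make a noisy denominator. Subtract the unstimulated value from the stimulated value for each treatment, then compare those increases across the three repeats.

Check in the inputs that total Smad2 and Smad4 are unchanged and that the drug reduces Smad2 phosphorylation. A smaller increase with drug can then be reported as inhibition of TGF-β-induced complex formation. SB-431542 acts on the receptor kinase, so attribute the effect to reduced upstream signaling.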